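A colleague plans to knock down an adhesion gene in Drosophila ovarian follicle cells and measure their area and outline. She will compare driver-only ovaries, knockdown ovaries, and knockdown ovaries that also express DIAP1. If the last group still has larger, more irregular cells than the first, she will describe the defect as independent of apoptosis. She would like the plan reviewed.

Add flies expressing the same DIAP1 line with the same driver and no knockdown, age-matched and processed alongside the others. In adult fly intestinal stem cells, one DIAP1 line enlarges cells by itself, and larger cells have more convoluted outlines regardless. Whether follicle cells respond likewise isn't established, so check the new group against driver-only ovaries. Only enlargement beyond DIAP1 alone supports persistence, while equal enlargement settles nothing. Compare outlines among similarly sized cells as well as overall. With that fourth group included, the plan should go ahead.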